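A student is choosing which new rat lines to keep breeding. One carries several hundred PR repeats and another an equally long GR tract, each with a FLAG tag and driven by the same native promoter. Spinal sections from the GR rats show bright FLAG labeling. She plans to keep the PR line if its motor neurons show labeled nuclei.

**1. Why could her rule discard a useful line?**

In knock-in mice, long polyPR can be present yet invisible in sections while identically tagged polyGR stains well. Her nuclear expectation comes from short, overexpressed repeats. The evidence is narrow and may not transfer to rats, so she should compare sections with lysate herself.

**2. Would adding an anti-PR stain make the decision safe?**

No. Both antibodies need enough accessible epitope in fixed tissue, so they can fail together.

**3. What should decide it?**

She should measure RNA and denatured protein. Quantitative RT-PCR from a shared upstream exon junction into FLAG gives relative expression as 2^(−ΔΔCt), normalized to a housekeeping gene and then the GR line. For protein, she should homogenize unfixed cord in RIPA buffer with 2% SDS, sonicate, and spin at 13,000g for 20 minutes at room temperature. The supernatant goes into a PR sandwich immunoassay alongside wild-type and GR extracts. A specific signal justifies keeping and phenotyping the line, even if the protein's location remains unknown.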